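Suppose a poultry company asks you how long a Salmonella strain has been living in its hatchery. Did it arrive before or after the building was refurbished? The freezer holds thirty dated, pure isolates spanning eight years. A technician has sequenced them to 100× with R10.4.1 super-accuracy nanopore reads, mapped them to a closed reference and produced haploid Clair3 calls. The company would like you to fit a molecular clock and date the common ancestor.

Those calls arise when software examines stacked reads and assigns a genotype. Clair3 can assign a heterozygous genotype to a perfectly good bacterial SNP, and under `--haploid_precise` that SNP disappears. Your clock counts mutations, so the loss can distort branch lengths, the rate and the date.

Could we revisit the reported positions? That misses mutations dropped from every carrier. Could we keep all heterozygous calls? We would gain more errors than we corrected.

So, before dating anything, call the alignments again with PACU. Filter each caller separately, combine their sites, and recount bases in all thirty isolates, writing N wherever the two strands lack a clear, shared majority. Retain repeats that map uniquely at ordinary depth, because they contain real mutations too. Remove recombination, build a tree per caller, and leave conflicting branches unresolved. Then test for temporal signal and fit your clock.

This pooling is reasoned rather than benchmarked. Mapping is our default, but assemblies sometimes do better, so compare both with Illumina for some isolates and check doubtful clusters in polished assemblies.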